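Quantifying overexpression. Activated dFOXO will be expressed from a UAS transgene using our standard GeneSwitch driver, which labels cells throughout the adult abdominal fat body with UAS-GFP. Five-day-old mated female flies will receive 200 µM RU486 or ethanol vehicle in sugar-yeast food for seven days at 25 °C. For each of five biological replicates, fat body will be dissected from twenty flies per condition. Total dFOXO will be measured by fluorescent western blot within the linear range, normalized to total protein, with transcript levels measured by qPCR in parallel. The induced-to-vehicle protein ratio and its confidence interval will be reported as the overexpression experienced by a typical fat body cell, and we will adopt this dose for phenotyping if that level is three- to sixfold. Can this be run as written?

The measurement itself is well protected. Fluorescent detection within the linear range addresses saturation, total protein normalization avoids a housekeeping protein that dFOXO might regulate, and five replicates provide a reasonable interval. Dissection removes most unrelated tissue, although adhering material could dilute the ratio somewhat. GeneSwitch can leak without RU486, but the ratio remains valid if described as relative to vehicle.

The difficulty is the phrase “a typical fat body cell”. A lysate gives an average, which describes a typical cell only if induction is reasonably even. As an illustration with equal baselines, fourfold expression in every cell gives the same blot as sixteenfold expression in one fifth of cells and no change in the rest. Both would pass the criterion, yet in the second case no cell would lie within the intended range. Parallel qPCR averages in the same way, and pooling twenty flies could give a narrow interval while concealing differences in drug intake.

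The GFP pattern argues against large regions lacking driver activity. However, labeling throughout the tissue does not establish similar levels in each cell, and stable GFP need not track a regulated transcription factor. Uneven induction is therefore an untested risk on which the dose decision directly depends, and a few extra dissections would expose it.

The experiment should run with one addition: immunostain dFOXO in induced and vehicle fat bodies from the same cohorts, using identical, unsaturated imaging settings, and compare background-corrected signal per cell, fly by fly, selecting cells by a counterstain. If the population shifts broadly together and the blot gives three- to sixfold, adopt the dose. If a minority carries the signal, report the ratio as a tissue average and withhold adoption. Confidence is high that the blot alone cannot support the per-cell claim, although induction may well prove even enough.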